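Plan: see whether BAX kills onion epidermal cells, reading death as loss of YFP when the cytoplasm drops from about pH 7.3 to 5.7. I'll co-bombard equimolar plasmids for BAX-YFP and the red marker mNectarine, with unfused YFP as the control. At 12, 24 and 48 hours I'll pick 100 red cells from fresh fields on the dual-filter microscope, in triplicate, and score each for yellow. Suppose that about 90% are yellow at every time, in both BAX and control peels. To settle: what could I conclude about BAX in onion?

The score depends on dead cells staying red, since only red cells get counted. However, mNectarine is itself a pH-sensitive protein, with a pKa near 6.9. As a rough estimate, it is 70% fluorescent at pH 7.3 and 6% at pH 5.7, so it dims more than tenfold during the same acidification that extinguishes YFP.

A dying cell will therefore lose both colours and will usually be overlooked. Picking 100 red cells from fresh fields means picking 100 cells that are nearly all still alive, and these will be yellow as often as the two plasmids are expressed together. About 90% yellow is what I would expect whether BAX killed none of the cells or most of them. The control cannot expose this, and neither can extra replicates or time points. Red cells might become scarcer on BAX peels, but counting to a fixed 100 discards that information.

The fix is to replace mNectarine with an acid-tolerant marker such as tdTomato or mCherry, both with pKa values below 5. I should also map double-positive cells early and revisit those same cells, confirming death in a subset by loss of cytoplasmic streaming or failure to plasmolyse.

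As planned, the result would show only that about 90% of the cells still visibly red also express YFP. I could not conclude anything about whether BAX kills onion cells.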